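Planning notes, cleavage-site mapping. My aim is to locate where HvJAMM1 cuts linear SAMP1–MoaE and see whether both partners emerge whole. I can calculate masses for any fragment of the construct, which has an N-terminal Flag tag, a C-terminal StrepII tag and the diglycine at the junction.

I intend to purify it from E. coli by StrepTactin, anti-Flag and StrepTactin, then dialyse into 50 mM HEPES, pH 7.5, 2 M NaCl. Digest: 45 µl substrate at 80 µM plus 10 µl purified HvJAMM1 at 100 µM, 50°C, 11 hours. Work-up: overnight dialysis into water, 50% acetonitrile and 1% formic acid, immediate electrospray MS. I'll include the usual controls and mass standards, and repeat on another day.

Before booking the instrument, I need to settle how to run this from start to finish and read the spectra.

Let's follow the protein from the cells onward. Selecting for both terminal tags leaves most truncated material behind, so we start with full-length fusion. Mixing gives about 65 µM substrate and 18 µM enzyme, with at least 1.6 M NaCl, which suits a haloarchaeal protease. We should keep chelators out because HvJAMM1 needs zinc.

Could something else split the fusion during 11 hours at 50°C? Three affinity steps leave little E. coli protease, and hot brine is unfavourable for most of it. Spontaneous hydrolysis at pH 7.5 is far too slow. Formic acid can nick beside aspartate, but only slightly overnight in the cold, and gentle electrospray preserves the backbone. To mislead us, any of these would have to produce abundant, complementary fragments at one bond, which is unlikely. Substrate alone, taken through the whole procedure, reveals background splitting, while an EDTA-treated or inactive-enzyme digest tests dependence on HvJAMM1 activity.

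Next, what could dialysis leave behind? Flag–SAMP1 is only roughly 10 kDa, so we use a solvent-compatible microdialysis membrane of about 3.5 kDa cutoff and change the bath to clear the salt. Some acidic protein may precipitate, but we have 3.6 nmol and need only picomoles. Losses would mainly alter peak heights, so we won't read those as yields.

We can book the instrument and run the plan as written, including enzyme-only and undigested spectra. After deconvolution, we match average masses against every possible cut, allowing for initiator methionine removal and sodium adducts at +22 Da. We expect Flag–SAMP1 ending in the diglycine and MoaE–StrepII starting at the next residue, alongside HvJAMM1 and perhaps residual fusion. The two product masses should sum to the intact mass plus 18 Da. A cut one glycine earlier would shift them by 57 Da in opposite directions, which is easily resolved. Matching both masses locates the bond and shows that both partners emerge whole.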